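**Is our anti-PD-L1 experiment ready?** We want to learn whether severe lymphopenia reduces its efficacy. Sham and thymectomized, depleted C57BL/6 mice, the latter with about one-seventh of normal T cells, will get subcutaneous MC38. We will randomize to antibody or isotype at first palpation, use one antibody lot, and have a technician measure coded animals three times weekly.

**Best answer:** Caliper bias usually comes up first, but coding the animals takes care of it.

My concern is that you ask so little of the component you have reduced. Partial losses often go unnoticed until reserves are called on. A seventh of the T cells may be plenty for such small tumors, leading you to declare the drug indifferent to lymphopenia.

This can happen with anti-PD-1 alone, so suspect it for anti-PD-L1 and add a pilot. Compare both hosts at several starting sizes, including 100–200 mm³, where anti-PD-1 results are mixed across laboratories. If bigger tumors resist even in shams, try giving all arms 12 Gy locally and 4 mg/kg cisplatin at 100–150 mm³, two days before antibody. With anti-PD-1, that can produce a benefit in shams that severely lymphopenic mice lack. See whether your antibody does likewise before committing the full cohort.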